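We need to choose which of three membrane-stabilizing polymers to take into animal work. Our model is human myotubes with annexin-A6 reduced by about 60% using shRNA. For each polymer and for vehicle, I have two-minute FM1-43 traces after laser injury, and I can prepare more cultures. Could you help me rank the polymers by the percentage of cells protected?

Your ranking depends on knowing which cells recovered, and these traces may not tell you. With incomplete depletion, roughly half can fit neither resealing nor failure, so the winner could change with your threshold. Rank on what happens to the cells afterward.

Prepare new cultures on gridded glass, including scrambled controls. Introduce the shRNA some eight hours into differentiation, as earlier annexin loss can impair fusion. Photograph and number targets and unwounded neighbors, recording grid codes. Injure in 2 mM calcium at one dose that most scrambled cells survive, then relocate every cell an hour later.

For each treatment, calculate loss as wounded cells missing divided by all cells wounded, regardless of trace. Rank polymers by how far they reduce loss relative to vehicle, using about 100 cells per condition across five independent experiments. Show the dye categories too, including undetermined.

Reports from other groups are inconsistent, so validate this before committing animals. A polymer might simply keep dead cells attached. Stain for viability, and confirm that unwounded neighbors persist under every treatment.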